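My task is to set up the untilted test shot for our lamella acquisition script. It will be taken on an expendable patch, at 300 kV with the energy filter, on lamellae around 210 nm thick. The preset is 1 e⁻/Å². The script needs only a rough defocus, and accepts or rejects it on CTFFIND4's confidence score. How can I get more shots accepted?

Lengthening the exposure is the obvious move, but this is a signal summed through a deep object, and better statistics cannot recover what the summing has cancelled. In lamellae, the spread of defocus probably suppresses the outer rings, and fitted resolution follows thickness with little regard to dose.

That would defeat me if I needed those outer rings. A rough defocus comes from the inner ones, though, and the script judges only the score, which is exactly the quantity that rises between about 1 and 9 e⁻/Å². The patch is expendable, so the exposure costs my targets nothing. I will set the shot to 6 e⁻/Å² and leave the milling as it is.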